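A line that looks like a simple terminal deletion is not always missing everything beyond its breakpoint. In Chinese Spring wheat, line 4AL-13 is nominally broken 0.59 of the way out along the long arm of chromosome 4A (4AL), yet it retains sequence from near the tip. The likely reason is a reattached fragment too small to see by chromosome banding. The usual approach, calling a marker proximal because one deletion line retains it, therefore puts some distal markers far too close to the centromere. Published fraction lengths, the microscope estimates of breakpoint position, also mislead on this arm: lines with identical values differ in marker content, and several distal breakpoints are out of order.

Replication cannot remove these errors, because they reflect what the stocks really contain. A distal control marker reveals a hidden fragment only if it lies within it. A workable alternative is to read each marker across the panel.

1. Assay the deletion series side by side, with euploid, nulli-tetrasomic (lacking 4A) and arm-specific controls.

2. With many markers, order the breakpoints to fit the marker patterns, treating published fraction lengths as provisional. True terminal deletions on one arm are nested, so anything that survives a larger deletion must survive every smaller one.

3. Call a marker proximal to a breakpoint only if that line and the lines broken more distally all retain it.

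4. When one line retains markers that less deleted lines lack, and no reordering resolves this, suspect a retained fragment. Place those markers using the other lines, in their own bin.

5. Compare placements with a genetic map, since panel patterns alone do not fully locate a retained fragment. Maps themselves disagree on marker order near the tips. Distal 4AL carries a segment from arm 7BS, so a marker placed proximal to the 4AL-13 breakpoint is suspect if it matches the related arms 7AS and 7DS.

To check an existing single-line call, assay the marker, with the same controls, in that line and an independent line broken clearly more distally on the same arm. Repeatable presence in the first but not the second makes the call unsafe, whether a line is rearranged or misordered.

Most 4A lines show no hidden fragment, and the short-arm lines keep their published order. How often these problems affect other chromosomes, species or sources of 4AL-13 isn't established. Relying on one line is reasonable when dense genotyping has already confirmed a simple terminal deletion in that stock. Otherwise, treat presence in one line as provisional, and require presence in the less deleted lines before calling a marker proximal.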